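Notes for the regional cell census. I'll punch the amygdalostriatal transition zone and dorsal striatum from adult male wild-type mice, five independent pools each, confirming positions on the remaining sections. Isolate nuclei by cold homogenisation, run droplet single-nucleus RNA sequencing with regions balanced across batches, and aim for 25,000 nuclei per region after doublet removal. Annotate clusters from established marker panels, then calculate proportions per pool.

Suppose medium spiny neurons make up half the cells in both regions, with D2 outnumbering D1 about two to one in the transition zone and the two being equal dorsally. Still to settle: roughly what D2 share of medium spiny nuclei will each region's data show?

The D2 share changes only if a step treats D1 and D2 cells differently. Chilling suppresses new transcription, while homogenisation and any detergent strip away cytoplasm and rupture some nuclei. Filters, spins, tube walls and droplet channels can select by size, density or stickiness. These steps may shift neuron-to-glia proportions, but D1 and D2 nuclei are physically very similar. Erasing a two-to-one ratio would require D2 nuclei to be recovered half as efficiently, which is implausible.

Annotation could suffer because Drd1 and Drd2 transcripts are missed in individual nuclei. Clustering also draws on Adora2a, Penk, Tac1, Ebf1 and many other genes, however, so dropout and a minority of atypical cells should move the share by only a few points.

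The punch itself could include neighbouring tissue. If a fifth of the transition zone's medium spiny nuclei came from evenly mixed striatum, the share would fall only from 67% to 63%, and the position checks guard against larger errors.

The data should show roughly 65–67% D2 among medium spiny nuclei in the transition zone and 50% dorsally. If about 12,500 such nuclei are recovered per region, that means roughly 8,300 and 6,250 D2 nuclei.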